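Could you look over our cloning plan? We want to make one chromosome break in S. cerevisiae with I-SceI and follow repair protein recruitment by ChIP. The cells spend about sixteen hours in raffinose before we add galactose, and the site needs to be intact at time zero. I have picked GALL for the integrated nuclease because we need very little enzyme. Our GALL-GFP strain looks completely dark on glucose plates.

Use single-copy, full-length GAL1. Although roughly 50 times weaker when induced, GALL is leakier in raffinose, probably because it has lost one of the paired Gal4 sites that Gal80 needs for complete repression. Your glucose plates hide this by adding Mig1 repression.

Compare both promoters in raffinose using a stable, single-copy GFP. Subtract the signal of reporter-free cells in matching medium, and divide by the corrected, fully induced GAL1 signal. Choose on that number, then check directly that the site is still intact after your sixteen hours.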